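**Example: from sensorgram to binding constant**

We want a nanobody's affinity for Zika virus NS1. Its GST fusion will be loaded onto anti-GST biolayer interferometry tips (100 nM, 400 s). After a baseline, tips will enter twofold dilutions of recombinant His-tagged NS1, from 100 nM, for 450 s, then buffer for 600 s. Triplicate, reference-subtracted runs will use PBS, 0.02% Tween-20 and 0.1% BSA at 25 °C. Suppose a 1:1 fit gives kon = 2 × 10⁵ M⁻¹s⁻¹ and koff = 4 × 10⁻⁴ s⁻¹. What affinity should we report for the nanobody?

Biolayer interferometry follows the accumulation of protein on a tip and its subsequent loss into buffer. The ratio koff/kon gives the affinity of a single binding site only when each analyte particle attaches through one site. Here the arithmetic is:

KD = (4 × 10⁻⁴ s⁻¹)/(2 × 10⁵ M⁻¹s⁻¹) = 2 × 10⁻⁹ M, or 2 nM.

Does NS1 attach through one site? It forms stable dimers, and the secreted protein assembles further into tetramers and hexamers, so each particle carries several copies of the epitope. The tip offers many neighbouring nanobodies, both because it is loaded for 400 s at 100 nM and because GST itself dimerizes. One NS1 particle can therefore be held by two or more nanobodies. When one lets go, another keeps the particle in place long enough for the first to rebind.

The fitted koff, equivalent to a half-life of about 29 minutes, is thus likely to describe escape from several attachments. A single nanobody could dissociate much faster, and its true KD could be weaker by tenfold or more, although these data cannot give the factor. Reference subtraction and triplicates do not remove this effect. Nor does a good 1:1 fit exclude it, especially when only about 21% of the signal decays during the 600 s dissociation.

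To measure single-site affinity, reverse the arrangement. Immobilize NS1 through its His tag or biotin, and titrate monomeric nanobody with the GST removed, since the dimeric fusion would reintroduce avidity. Lighter loading in the original format is a useful check, but it leaves the GST pairs intact.

For now, we should report only an apparent KD of 2 nM for oligomeric NS1 binding to immobilized GST–nanobody, probably enhanced by avidity. The nanobody's own affinity must come from the reversed experiment.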